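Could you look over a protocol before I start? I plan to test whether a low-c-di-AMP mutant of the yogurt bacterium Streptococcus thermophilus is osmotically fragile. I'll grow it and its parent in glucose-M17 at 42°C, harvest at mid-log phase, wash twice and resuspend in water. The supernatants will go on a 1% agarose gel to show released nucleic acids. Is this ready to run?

Your cells reach the test by only one route, and the route can matter, because physiology lags behind a change of surroundings. In yeast, the ADH2 promoter is strong in cells grown on ethanol, but weak in minimal-medium cultures that turn to ethanol after exhausting glucose, possibly because protein synthesis is by then limited.

Your bacteria will enter the water in whatever state glucose-M17 left them. If that state is protective, you could dismiss a real defect.

This happens in low-c-di-AMP Lactococcus lactis. Final growth in glucose-M17, heart infusion or salted broth can hide lysis that is evident after unsalted glucose-yeast extract broth (GY), probably through an effect on turgor. For your species it is only a suspicion, so run a pilot first.

Keep your usual starters, confirm that both strains grow in GY, and split each 1:100 between GY and glucose-M17. Add a mutant culture in GY with 0.2 M NaCl purely as a rescue control. Shock them all at an OD600 near 0.5. If the strains separate only after unsalted GY, make that your final growth medium.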